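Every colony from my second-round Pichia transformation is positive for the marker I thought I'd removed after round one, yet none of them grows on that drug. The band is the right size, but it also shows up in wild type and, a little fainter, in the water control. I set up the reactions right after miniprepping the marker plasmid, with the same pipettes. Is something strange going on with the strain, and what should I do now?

Your strain is probably fine. A band in both water and wild type means the PCR is contaminated, almost certainly with marker plasmid carried over on the pipettes. The drug sensitivity is just what you'd expect if the marker was removed.

- Discard the water, working primers and open PCR reagents used that day, and make fresh colony lysates.
- Clean the bench, racks and pipette shafts with fresh 10% bleach, then rinse with water. Ethanol won't destroy DNA.
- Set up away from the miniprep area with filter tips and, ideally, borrowed pipettes. Run a few water controls first.
- Once those are blank, retest several colonies alongside wild type for about 30 cycles. Include a native gene to check the lysates, and add any diluted plasmid control last.

If the water stays positive, the primer stocks may be contaminated. Replace them with genomic primers flanking the excision site, outside any plasmid sequence. These give the better test anyway, because removal produces a shorter band of predictable size. Only if the marker persists in colonies with clean controls would I suspect a leftover fragment and sequence the locus.

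Meanwhile, keep the colonies and restreak them on your second-round selection. Repeat any PCR for the new insert that you set up in the same session.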